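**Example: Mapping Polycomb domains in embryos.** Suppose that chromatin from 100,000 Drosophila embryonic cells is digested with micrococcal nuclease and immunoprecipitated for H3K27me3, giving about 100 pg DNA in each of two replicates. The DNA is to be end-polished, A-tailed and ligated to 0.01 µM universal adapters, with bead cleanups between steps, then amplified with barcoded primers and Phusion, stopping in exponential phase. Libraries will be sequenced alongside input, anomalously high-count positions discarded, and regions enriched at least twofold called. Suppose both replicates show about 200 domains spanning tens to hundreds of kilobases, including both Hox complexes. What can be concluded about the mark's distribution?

With so little DNA, it is natural to ask whether cleanup losses and PCR could distort the map. However, 100 pg of nucleosome-sized DNA is roughly 600 million fragments. Even if only 1% became library molecules, about six million would remain, giving hundreds per 10 kb of the fly genome on average and more in enriched regions. Random losses cannot erase or invent domains at that depth. Amplification bias mostly affects individual fragments and is limited by stopping in exponential phase, whereas each domain averages over dozens to many hundreds of nucleosome positions. Agreement between replicates and recovery of both Hox complexes, the classic Polycomb targets, further support the map.

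H3K27me3 in these embryonic cells is therefore concentrated in about 200 broad, reproducible domains, each tens to hundreds of kilobases long and enriched at least twofold over input. Averaged across the sampled cells, the mark blankets whole genes and gene clusters, including the Antennapedia and bithorax complexes, as expected for Polycomb-repressed chromatin.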